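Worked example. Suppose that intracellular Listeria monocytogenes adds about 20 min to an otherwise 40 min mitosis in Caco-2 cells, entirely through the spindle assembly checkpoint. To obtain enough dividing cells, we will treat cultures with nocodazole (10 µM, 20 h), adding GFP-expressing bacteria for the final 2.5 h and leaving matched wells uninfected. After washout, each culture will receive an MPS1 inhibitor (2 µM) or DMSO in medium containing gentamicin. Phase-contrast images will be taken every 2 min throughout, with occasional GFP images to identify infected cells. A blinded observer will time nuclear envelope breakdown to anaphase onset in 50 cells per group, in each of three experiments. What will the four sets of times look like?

Without synchronisation, the premise predicts 40 min for uninfected cells, 60 min for infected cells, and equally short times in both under MPS1 inhibition.

Nocodazole, however, arrests cells after nuclear envelope breakdown. The accumulated cells therefore start their clocks anywhere up to 20 h before washout, and most do so before bacteria arrive. Their times mainly record how long they waited, which swamps a 20 min effect.

Restarting the clock at washout would not restore the intended measurement. Cells must clear a high nocodazole dose and rebuild a spindle with the checkpoint already active, and prolonged arrest promotes cohesion defects, slippage and death. Cells entering mitosis after washout could be timed properly, but they are an unenriched minority that also experienced prolonged microtubule loss.

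All four sets will therefore be dominated by times of many hours, widely scattered and overlapping. DMSO cells will exit slowly and variably after washout, perhaps over one to several hours. MPS1 inhibition will force exit within roughly tens of minutes regardless of infection, often without a scorable anaphase. The 40 versus 60 min contrast will not be recovered. It is better to film asynchronous cultures, or release cells from a thymidine block, with infection and inhibitor both preceding mitotic entry.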